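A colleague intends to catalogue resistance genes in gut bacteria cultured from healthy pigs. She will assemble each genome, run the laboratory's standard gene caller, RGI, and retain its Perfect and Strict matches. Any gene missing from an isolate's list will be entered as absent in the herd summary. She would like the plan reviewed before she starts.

Confirm that the settings recover known carriers of the variants that matter. An unlisted gene may be truly absent, or may have scored just below its cutoff. The latter happens in *Flavobacterium psychrophilum*, whose full-length, 99%-identical floR variant is Loose in 2023–2024 online RGI and, without nudging, drops off such lists.

Where a carrier is missed or unavailable, she should first try reviewing Loose hits for high identity and near-complete coverage, alongside ResFinder with imperfect matches kept. Approve the plan with that check added.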